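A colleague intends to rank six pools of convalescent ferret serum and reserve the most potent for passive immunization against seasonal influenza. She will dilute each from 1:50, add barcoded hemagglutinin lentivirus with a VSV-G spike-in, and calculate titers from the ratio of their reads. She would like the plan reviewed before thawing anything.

The weak point is the untested spike-in. By existing accounts, ferret sera reduce VSV-G lentivirus infection while leaving the RdPro-enveloped version intact. A pool that inhibits the standard will look weaker than it is, which could reorder her ranking.

She should titrate three fully prepared pools against the control alone, in duplicate from 1:50, alongside no-serum wells. RdPro is the first candidate, although if she owns only VSV-G, she should test that before making more virus. Approve the ranking run once one control shows undiminished infection across the series.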